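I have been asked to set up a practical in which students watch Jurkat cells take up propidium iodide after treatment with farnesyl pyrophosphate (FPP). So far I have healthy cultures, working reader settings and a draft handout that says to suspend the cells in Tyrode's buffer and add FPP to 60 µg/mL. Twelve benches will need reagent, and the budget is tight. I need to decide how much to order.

Before multiplying by twelve, I should ask whether all that lipid would reach the cells. Tyrode's supplies the calcium needed for death, but FPP can precipitate in it. Making my stock without calcium would not help once it entered the well. I can, however, give FPP a head start.

I'll rewrite the handout so that cells get two calcium-free PBS washes and go into saline with 2.5 µg/mL dye, at 100,000 cells per 80 µL. After taking a baseline, students add 20 µL of 5× FPP in saline and time 10 minutes. Only then do they mix in 2 µL of 100 mM CaCl₂, giving about 2 mM, and follow fluorescence relative to baseline for an hour.

That might cut my order to a third or less, but the estimate applies to P815 cells. I'll rehearse with Jurkat cells in small steps from 6 to 30 µg/mL, confirming that neither addition kills alone. I'll also reverse the additions in the same saline, since other buffer ingredients could explain some of the saving.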